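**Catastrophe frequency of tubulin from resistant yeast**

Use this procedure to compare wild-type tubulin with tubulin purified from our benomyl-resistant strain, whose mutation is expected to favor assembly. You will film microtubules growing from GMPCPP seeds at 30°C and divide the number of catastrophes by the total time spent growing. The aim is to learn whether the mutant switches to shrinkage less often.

1. Dilute pure mutant stepwise from wild-type concentrations to far below them, beside a wild-type control. Active, assembly-favoring tubulin can give no usable seeded growth at the usual concentrations.
2. Count catastrophes wherever seeds elongate, matching concentrations if possible. If the ranges never overlap, compare growth by its fitted slope against concentration.
3. If nothing works, try mixing 1:1 with wild type, which helps yeast α-V410A but is unproven for other mutants. Compare with wild type at equal totals, confirming that the wild-type half cannot grow alone.
4. Report mixture results as the mixture's, since both proteins contribute.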